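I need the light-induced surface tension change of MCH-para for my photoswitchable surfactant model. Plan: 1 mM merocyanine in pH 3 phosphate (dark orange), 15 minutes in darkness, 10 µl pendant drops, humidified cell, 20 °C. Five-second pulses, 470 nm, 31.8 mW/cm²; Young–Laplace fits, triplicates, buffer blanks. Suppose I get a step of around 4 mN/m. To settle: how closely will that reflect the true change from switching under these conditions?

A dark orange, 1 mM merocyanine solution will absorb most of the 470 nm light entering the drop. Since surface tension falls with temperature and a colourless buffer blank will not reproduce that absorption, the heating deserves a rough estimate.

A 10 µl drop has a radius of about 1.3 mm and presents about 0.056 cm² to the beam. At 31.8 mW/cm², it intercepts roughly 1.8 mW, or 9 mJ over five seconds. Its heat capacity is about 42 mJ/K, so even if every photon becomes heat and none of it escapes, it warms by only about 0.2 K. Water's surface tension falls by around 0.15 mN/m per kelvin, giving a thermal contribution near 0.03 mN/m, under 1% of the step.

Producing 4 mN/m thermally would take roughly 25 K of warming. The lit face will run somewhat warmer than the average, but heat diffuses about a millimetre during the pulse, so uneven absorption cannot close a hundredfold gap. Heating is negligible here.

The humidified cell and short pulse also keep evaporation small, while the blanks will show whether illumination disturbs the fitted outline.

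A step of around 4 mN/m should therefore reflect the switching-induced change to within ordinary measurement precision, probably a few tenths of a mN/m. Use the triplicate mean and its spread in the model as the response to a five-second pulse at this intensity, concentration and pH.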